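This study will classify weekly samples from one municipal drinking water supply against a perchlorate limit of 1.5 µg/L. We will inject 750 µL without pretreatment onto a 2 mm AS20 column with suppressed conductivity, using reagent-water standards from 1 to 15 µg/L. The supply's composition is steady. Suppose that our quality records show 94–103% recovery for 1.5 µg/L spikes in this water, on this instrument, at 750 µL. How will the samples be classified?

Most analysts would read concentrations straight from the calibration line, and we will do so. Large injections of untreated drinking water can understate perchlorate near 1 µg/L by 30–50%. Because laboratories disagree in what they find, each should check recovery at its own limit. Our records already supply that check, within 85–115%, for the same water, instrument and volume. We will therefore add no further spikes, cleanup or correction. Each sample's peak area will be converted to concentration and classified directly against 1.5 µg/L.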